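Double-mutant crosses are meant to reveal whether two genes cooperate. In budding yeast, however, one mutant cell-cycle protein reportedly worsens defects in completing mitosis when tagged, although it eases them when untagged. The reason is unknown, and a tagged normal protein would be an inadequate control.

Fluorescence imaging is meant to reveal how two kinds of peptide mix in a fibre. The apparent mixing can depend on which kind bears which dye, probably because the dyes perturb them unequally. In each case, a label's effect depends on what it is combined with.

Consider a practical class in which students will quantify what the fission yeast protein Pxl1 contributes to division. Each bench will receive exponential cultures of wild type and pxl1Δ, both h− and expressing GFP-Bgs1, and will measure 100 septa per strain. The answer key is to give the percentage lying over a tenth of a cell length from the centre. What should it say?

The class will study a mutation through a labelled protein, and such combinations can exaggerate or conceal a defect. GFP on the septum synthase Bgs1 corresponds to the tag or dye, and the deletion supplies the changed context. An error confined to the mutant would pass straight into the students' estimate.

Its direction has to be learned by observation: GFP-Bgs1 partly rescues ring sliding and septation in pxl1Δ. The students should find essentially no displaced septa in wild type, and fewer in the mutant than the roughly 30% typical with native Bgs1. They would thus underrate Pxl1. Add an otherwise matched untagged pair, stain all four cultures with Calcofluor White, and score them beforehand. Base the key on the untagged difference, and list the tagged difference separately as a partly suppressed phenotype.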